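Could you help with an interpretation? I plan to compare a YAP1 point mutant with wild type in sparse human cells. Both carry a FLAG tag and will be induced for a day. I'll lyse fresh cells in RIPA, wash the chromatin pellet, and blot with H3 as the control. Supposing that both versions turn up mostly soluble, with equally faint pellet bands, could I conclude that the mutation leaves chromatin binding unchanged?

Your readout counts only what is still attached after detergent treatment. Extraction can break weak contacts along with the membranes it is meant to dissolve, so bound material ends up looking free. People staining Toxoplasma cysts meet this when mild detergent, left in every buffer, removes a protein from the rim of older cysts and makes it seem to have moved inward.

RIPA can likewise strip YAP1, while tightly bound H3 stays put. Two faint bands could therefore conceal a large difference, and you might dismiss a mutation that matters. Some labs see major washout and others don't, for unknown reasons, so check yours against immunofluorescence of matched cultures. Nuclear staining with a soluble blot signal would be suspicious.

Ordinary fractionation is suitable for asking whether the mutant enters the nucleus. For binding, crosslink rinsed, intact cells with fresh 1 mM DSP in PBS for 30 minutes at room temperature, then quench with Tris. YAP1 can then withstand 6 M guanidine lysis, which clears actin. Rinse the pellet five times, cleave the links with DTT at 70°C for 10 minutes, and compare both constructs with and without DSP.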